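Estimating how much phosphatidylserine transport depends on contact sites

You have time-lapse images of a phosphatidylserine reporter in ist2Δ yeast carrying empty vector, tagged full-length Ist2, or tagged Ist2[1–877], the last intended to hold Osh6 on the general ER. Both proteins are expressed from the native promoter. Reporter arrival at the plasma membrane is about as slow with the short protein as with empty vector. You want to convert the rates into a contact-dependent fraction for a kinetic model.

**Likely problem:** The short construct may not represent relocated Osh6. Ist2 lacking its plasma-membrane-binding end can mislocalize and apparently aggregate, seemingly because its disordered tail must be secured at both ends. Your fraction would then confuse loss of usable Ist2 with loss of contact.

**Check:** Suspend the fit and image the Ist2 tag in several transformants, alongside full length and an ER marker. Clean redistribution includes a nuclear ring. Recurrent stray puncta or weak signal disqualify the construct. Laboratories differ on this, and aggregation is only inferred from microscopy, so judge your own cells.

**Fix:** Do not count on filtering for dim cells. Pilot fusions of residues 704–761 to a well-behaved ER protein, spaced away from the membrane, bearing in mind that this design is untested. A prenylated truncation is a useful rescue control, but it reinstates contacts.

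**Before modeling:** Verify Osh6 recruitment against a binding-site mutant, repeat the time courses, and cross-check by ist2Δ psd1Δ growth without ethanolamine. If no design localizes and recruits properly, report that these data cannot determine the fraction.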